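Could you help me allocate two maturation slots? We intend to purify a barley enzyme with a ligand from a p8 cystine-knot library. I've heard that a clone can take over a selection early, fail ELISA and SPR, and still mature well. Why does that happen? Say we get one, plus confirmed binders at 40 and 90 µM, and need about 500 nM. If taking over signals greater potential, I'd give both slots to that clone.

Only part of this is understood. Such a clone can be a real binder on phage whose affinity is below what routine assays detect. Why it takes over is unknown, and the lone example behind the idea doesn't show that abundance identifies the best parent. I would split your slots.

1. Reserve one for the 40 µM binder.
2. Make the dominant clone earn the other. Run one pan with matched inputs of it and bare scaffold phage, each with and without enzyme, and titer the unamplified eluates. It qualifies if recovery is enzyme-dependent and higher than the scaffold's. If it fails, use the 90 µM binder.
3. Scan both parents with single NNK substitutions at every non-cysteine position, and see which residues selection favors.
4. Stay on p8 while you randomize each previously untouched loop and, separately, mutate the original loops at about 50% per residue.
5. Transfer the leaders to monovalent p3, then diversify and select again from those that pass ELISA.

Synthesize and fold several descendants of each parent, and let their SPR affinities decide which goes on your column.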